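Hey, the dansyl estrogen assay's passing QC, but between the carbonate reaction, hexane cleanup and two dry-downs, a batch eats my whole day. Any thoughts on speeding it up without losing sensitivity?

I'd try dropping the post-reaction hexane cleanup and second dry-down. Derivatize the dried extract with 50 µL each of 0.1 M bicarbonate (pH 10.5) and 1 mg/mL dansyl chloride in acetone, heat at 60 °C for 5 minutes, then cool, spin and inject. Divert the early eluent to waste to keep salts out of the source, and match your current on-column amount.

If you can't inject salts, use quinuclidine in acetonitrile as the base (60 °C, 15 minutes), still diverting. It can match carbonate for estradiol, whereas DMAP tends to give less product. Check your other estrogens individually.

Compare old and new workflows on split low pools and blanks, checking signal-to-noise and absolute internal standard area, since ratios can hide suppression or lower yield. If they agree, do a partial revalidation.

If the cleanup proves necessary, use less hexane and freeze the aqueous layer so you can pour off the top. For big batches, 96-well supported liquid extraction and a plate evaporator save the most handling.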